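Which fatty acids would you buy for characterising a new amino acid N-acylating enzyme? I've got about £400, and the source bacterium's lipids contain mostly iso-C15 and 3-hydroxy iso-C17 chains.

I'd buy iso-C15:0 (13-methyltetradecanoic acid), racemic 3-hydroxypalmitic acid and a few cheap straight chains. The hydroxy chain is usually the amide-linked one in these lipids, but 3-hydroxy iso-C17 is a specialist product that could swallow your budget. The 3-hydroxy C16 is a close, affordable substitute.

Before ordering, check which acyl donor your enzyme is likely to use. Free acids suit an ATP-dependent adenylating enzyme, such as a GH3-like protein. With these, test palmitate alongside the hydroxy acid from the start, since the plain chain may give a far stronger signal despite the mature lipid's structure. If it resembles OlsB or GlsB, it probably needs acyl-ACP, and free acids alone will give you a false negative. In that case, plan to load them onto holo-ACP with Vibrio harveyi AasS, or spend part of the money on palmitoyl-CoA to try as a surrogate.

For free acids, I'd allow roughly £100 each for small packs of iso-C15:0 and 3-hydroxy C16, and £100 altogether for lauric, myristic, pentadecanoic and palmitic acids, borrowing any you can. Get quotes from Larodan or Cayman for the unusual ones, and make sure they aren't methyl esters. Comparing iso-C15 with straight C15 tests branching, comparing the two C16 acids tests the hydroxyl, and the straight series tests length. Keep the last £100 until you have activity, then buy 3-hydroxymyristic acid if the hydroxyl matters, or oleic acid if the enzyme looks promiscuous.

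Ten milligrams is enough for thousands of small assays with purified enzyme. Make 10 mM stocks in ethanol or DMSO, store them in glass at minus 20°C, and start at 50 to 100 µM with no more than 2% solvent, since the longer chains precipitate readily. Include a no-enzyme control, as palmitate is a common contaminant. Screen a GH3-like enzyme first in crude lysate with ATP, magnesium, the amino acid and 10 mM fatty acid dispersed in 0.05% Triton X-100. That takes about 0.5 mg per 200 µL reaction, so ration the expensive acids.

You can also get the native chains almost free by hydrolysing your bacterium's cells in hot alkali, acidifying and extracting the fatty acids. Offer the enzyme that mixture and see by LC-MS which it selects. If it favours 3-hydroxy iso-C17, you'll have a good case for buying the pure compound.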